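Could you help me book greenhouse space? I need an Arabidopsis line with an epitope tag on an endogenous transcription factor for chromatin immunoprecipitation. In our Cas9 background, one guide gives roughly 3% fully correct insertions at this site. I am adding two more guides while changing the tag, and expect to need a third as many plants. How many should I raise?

Precise knock-ins do not scale with guide number. Where one guide works this well, extras may leave cutting unchanged and reduce correct alleles severalfold, even with plentiful junction positives. Your smaller planting could leave nothing to immunoprecipitate.

Keep one cassette, since extras are mainly worth trying at poorly targeted sites. Raise 3/p transformants, about 100 at p = 0.03, for a 95% chance of at least one event. Base p on correct full-length products from primers outside both arms. Findings differ among labs, so pilot both constructs before switching.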